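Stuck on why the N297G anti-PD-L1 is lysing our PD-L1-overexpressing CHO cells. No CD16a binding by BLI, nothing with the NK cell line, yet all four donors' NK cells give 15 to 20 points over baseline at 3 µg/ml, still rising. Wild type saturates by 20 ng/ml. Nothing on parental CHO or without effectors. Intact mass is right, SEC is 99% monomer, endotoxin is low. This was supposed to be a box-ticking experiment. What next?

My first suspect is residual Fc activity. Donor NK cells can be far more sensitive than NK lines, so an antibody lacking its glycan can still kill at high doses, perhaps through many weak CD16 contacts on dense antigen that BLI misses. Whether N297G does so needs checking, because a trace of wild-type antibody could look similar while escaping intact mass, SEC and BLI. Real PD-L1 blockade is also possible, although resting NK cells express little PD-1.

1. Run one plate with two donors, titrating N297G and wild type to 30 µg/ml, with and without a blocking anti-CD16 Fab or F(ab')2. Include an independently made Fc-silent anti-PD-L1, ideally LALA-PG, alone and spiked with 0.01, 0.1 and 1% wild type. The spikes matter because excess silent antibody competes for antigen.

2. If killing needs CD16, treat your lot with PNGase F under native conditions, alongside mock-treated and wild-type controls (treated wild type may still kill at high doses). Loss of your lot's activity points to glycosylated contamination. Re-express from a sequence-verified single clone and purify on new protein A resin, since shared columns are a common source.

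3. If killing needs CD16 but survives deglycosylation and a clean preparation, report it as weakened Fc activity, giving top-dose lysis and the concentration shift from wild type at equal lysis. Try targets with physiological PD-L1, or switch to LALA-PG if it matches your no-antibody baseline.

4. If killing ignores CD16 blockade, test your antibody's F(ab')2 and an anti-PD-1. Matching activity supports checkpoint blockade, though I'd expect that to plateau by 3 µg/ml.

Meanwhile, ask what last ran on that purification column.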